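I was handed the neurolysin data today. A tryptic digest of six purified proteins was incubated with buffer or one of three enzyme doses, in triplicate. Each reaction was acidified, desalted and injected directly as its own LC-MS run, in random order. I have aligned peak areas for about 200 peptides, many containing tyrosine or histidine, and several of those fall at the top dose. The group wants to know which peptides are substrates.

Do the Tyr and His peptides need special handling? They would after TMAB-NHS labeling, because reagent impurities can iodinate those residues and cyanylate Cys unequally between channels. I would then search for the side products and exclude every peptide containing those residues, unmodified forms included.

These reactions were injected without any tag, so that source of loss is absent and the peptides stay in. I will check run-to-run loading, calculate cleavage as 1 − enzyme area / control area, and call substrates where the loss grows with dose across replicates.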